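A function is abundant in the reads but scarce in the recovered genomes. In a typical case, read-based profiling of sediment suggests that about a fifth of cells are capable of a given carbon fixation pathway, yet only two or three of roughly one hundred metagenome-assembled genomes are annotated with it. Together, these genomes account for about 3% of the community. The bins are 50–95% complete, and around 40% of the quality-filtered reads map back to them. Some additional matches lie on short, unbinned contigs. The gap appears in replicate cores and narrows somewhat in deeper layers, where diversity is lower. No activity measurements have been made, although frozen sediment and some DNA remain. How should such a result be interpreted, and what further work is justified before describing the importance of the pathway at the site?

The pathway is probably present, but neither figure establishes its abundance. The 3% is a provisional minimum, while 20% may be inflated. Since the bins represent only 40% of reads, the figures would agree if roughly 28% of the remaining community carried the pathway, against about 8% of the binned fraction. That is possible, but needs evidence.

Three explanations deserve attention, and they can act together:

1. Carriers assembled poorly. Rare or strain-rich populations often end up on short contigs, which fits both the unbinned matches and the smaller gap at lower diversity. Co-assembling replicate cores and binning by differential coverage may recover them.

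2. The read estimate is too high. Many fixation enzymes have close relatives with other roles, and such errors recur across replicates. Count only diagnostic markers, such as aclAB, acsB or form I and II RuBisCO, verify them phylogenetically, and normalise to single-copy genes, allowing for length and copy number. Even a curated marker can attract short reads from other proteins, so count several required, pathway-specific genes separately, ideally three or more. They should agree in abundance, taxonomy and trend with depth. If they do not, recalculate using lineages supported by all of them.

3. Carriers were overlooked among the bins. Incompleteness alone explains at most about a twofold loss for one marker, but requiring a complete pathway loses far more. Search the bins directly with marker HMMs.

Start with that comparison between genes, then trace the reads behind the 20% to bins, unbinned contigs or unassembled sequence, and validate each group. Genuine markers outside bins indicate poor recovery, matches to other enzymes indicate overcounting, and genuine markers in supposedly negative bins indicate missed annotation. This takes days and is justified before reporting either figure.

If a large gap remains, digital PCR on the stored DNA can check the dominant marker clades. Long reads are worthwhile mainly if the carriers' identities matter.

The validated read estimate supports a statement about genetic potential, with the genomes as examples of carriers. If the genes still disagree, report each and provisionally favour the lower, taxonomically plausible values, although sparse references can also cause undercounting. Claiming importance to carbon fixation requires more, particularly as some pathways, including Wood-Ljungdahl, also run oxidatively. Sediment frozen promptly at −80 °C may show expression, but rates need labelled bicarbonate incubations of fresh cores with killed controls.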